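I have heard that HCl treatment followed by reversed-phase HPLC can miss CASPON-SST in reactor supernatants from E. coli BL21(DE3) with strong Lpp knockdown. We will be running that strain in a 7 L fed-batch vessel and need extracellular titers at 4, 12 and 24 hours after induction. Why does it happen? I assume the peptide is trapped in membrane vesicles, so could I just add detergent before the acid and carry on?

The assay does often miss nearly all the peptide in those cultures, while gels show clear bands. Enclosure in acid-resistant outer membrane vesicles is a likely reason, and the cells do shed vesicles. However, the peptide might instead precipitate or stick to other material during preparation, so detergent is only something to try.

Get your titers from untreated supernatant, which avoids those losses. Heat unfiltered, unacidified samples in SDS sample buffer and run dilutions on a 10–20% Tricine gel with purified standards. Include same-age knockdown supernatant without product induction, confirming your band's identity if a strong host band overlaps it. Stain with Coomassie and, within the linear range, divide micrograms of intact peptide by microliters of original supernatant loaded for g/L.

If HPLC reads low, run its prepared sample beside untreated material at equal original supernatant volumes. A vanished band implicates preparation. A surviving band without a peak needs identifying before you blame the chromatography.

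Report gel values, and adopt the detergent version only if it matches them at all three reactor time points.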